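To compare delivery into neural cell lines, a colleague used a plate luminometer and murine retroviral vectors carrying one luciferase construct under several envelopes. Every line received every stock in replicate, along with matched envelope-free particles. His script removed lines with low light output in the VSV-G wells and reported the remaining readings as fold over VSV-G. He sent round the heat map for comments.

Filtering and normalising on VSV-G is customary, but it assumes that VSV-G enters all cells equally well. A line can resist that envelope and readily admit another, whichever instrument reads the reporter. His script can therefore discard real hits and inflate scores wherever VSV-G entry is weak.

He should reinstate each line in which any envelope reproducibly outshines the envelope-free wells, since that shows the shared core functions, and flag the others as unresolved. Each envelope's background-subtracted, linear-range signal should then be plotted relative to that same stock on one susceptible line.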